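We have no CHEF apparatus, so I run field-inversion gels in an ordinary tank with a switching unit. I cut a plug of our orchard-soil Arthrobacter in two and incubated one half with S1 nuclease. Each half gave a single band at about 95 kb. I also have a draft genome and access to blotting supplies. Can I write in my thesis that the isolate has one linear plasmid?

Blot both lanes, wells included, with a separate probe for each candidate replicon before you commit to a number. Field inversion has the same blind spot as CHEF. A large circle can sit in the untreated well, then run alongside a linear plasmid of similar length once S1 opens it, so two plasmids produce your picture just as one would.

1. Search the draft for contigs that will not join the chromosome, especially those with replication genes.
2. Make a unique probe for each candidate and check that they do not cross-hybridize.
3. Look for a probe that marks only the well without S1 but the 95 kb band with it. If another marks that band in both lanes, you have two replicons.
4. Test the visible plasmid's shape separately, since some circles migrate untreated. Choose an enzyme that cuts it once, far from its putative ends. One 95 kb product means a circle, while two shorter products mean a linear molecule. Your probe may detect only one of those two.

Until then, write "at least one plasmid of approximately 95 kb, possibly linear; a co-migrating plasmid cannot be excluded."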